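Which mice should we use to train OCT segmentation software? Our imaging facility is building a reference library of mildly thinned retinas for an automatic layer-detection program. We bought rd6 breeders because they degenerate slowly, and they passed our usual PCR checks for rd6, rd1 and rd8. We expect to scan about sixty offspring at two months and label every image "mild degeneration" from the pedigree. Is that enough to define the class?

Those labels need one more genotype behind them. A bought-in rd6 line can also carry *Pde6b* rd10, which sits in exon 13, beyond the reach of an exon 7 rd1 PCR. Carrier parents give no obvious warning, but on average one in four of their pups is homozygous. By two months, such pups have no visible outer nuclear layer, and your program would learn to call that mild.

Run a separate exon 13 PCR on each breeder and Sanger sequence position c.1678. Reading the coding strand, keep mice with only a C peak. A mixed C/T peak means one rd10 copy, and only T means two. Replace carriers, or mate them to noncarriers and select rd6 homozygotes without the allele.

Next, inspect the earliest litters yourself by OCT at four and six weeks. If a few have detached or drastically thinner retinas, suspect another mutation and withhold that family's images until you know why.

The finding comes from a single colony, so your stock may well be clean. Sequencing will tell you cheaply.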